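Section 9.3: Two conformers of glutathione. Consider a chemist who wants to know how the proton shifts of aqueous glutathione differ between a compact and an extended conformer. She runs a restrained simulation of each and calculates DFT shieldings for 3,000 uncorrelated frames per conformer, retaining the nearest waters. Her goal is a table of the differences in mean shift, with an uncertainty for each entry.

Ordinary ensemble averaging is appropriate here. Explicit water becomes a liability when only about five frames represent each conformer. Chance placements of water can then mask the structural effect, and a continuum alone tends to discriminate better despite its low amide proton shifts. With 3,000 independent frames, the uncertainty of a mean is less than one fiftieth of the frame-to-frame spread. The waters should stay, since their average effect is part of the quantity sought.

Convert each shielding using δ = σ(reference) − σ + δ(reference), average within each conformer, and subtract the means. The standard error of the difference is √(s_A²/3000 + s_B²/3000), where s denotes the standard deviation over frames. Tabulate every proton with an interval of about two standard errors on either side. These intervals describe sampling precision and exclude errors in the force field or functional.

No solvent treatment has performed consistently across laboratories. Readers should verify their own averages by dividing each trajectory into consecutive blocks and checking that the differences remain stable.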